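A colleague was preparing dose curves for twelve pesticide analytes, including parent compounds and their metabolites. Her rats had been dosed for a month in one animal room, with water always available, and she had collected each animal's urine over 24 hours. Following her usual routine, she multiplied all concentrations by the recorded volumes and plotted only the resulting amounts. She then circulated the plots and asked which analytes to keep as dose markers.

Before dropping any analyte, she should restore concentration as her baseline. Her conversion may have weakened most of the curves: daylong sampling of similarly housed rats probably leaves little dilution to remove, while incomplete collection adds volume error. Even for polar metabolites, the thin evidence suggests R² gains of a few hundredths, with losses also possible. She should fit both versions for each analyte in the same rats, bootstrap the R² difference by resampling within dose groups, and keep amounts only where they are convincingly better.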